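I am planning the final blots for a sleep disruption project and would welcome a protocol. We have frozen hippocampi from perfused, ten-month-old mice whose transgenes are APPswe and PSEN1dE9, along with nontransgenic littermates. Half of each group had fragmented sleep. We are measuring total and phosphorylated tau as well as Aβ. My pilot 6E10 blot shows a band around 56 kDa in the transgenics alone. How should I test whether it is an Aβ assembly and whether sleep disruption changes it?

Your existing animals provide the right genetic comparison. The design would need another group if the mice expressed human tau as well as human APP. Brain from mutant human tau mice can give a 6E10 band near 55 kDa without any human APP, so those models need a tau-only transgenic control. The evidence for that band is limited, and cross-reaction with tau is only the proposed cause. Your transgenes encode APP and presenilin 1, and the tau you measure is the mouse's own. You can proceed in the usual way.

1. Extract all hippocampi with the same buffer and handling, and load equal amounts of protein.
2. Put both genotypes and both sleep conditions on each gel. Include synthetic Aβ as a positive control and a pooled sample for comparing gels.
3. Probe with 6E10, keeping exposures within the linear range. Confirm that the band is absent from nontransgenic littermates under both sleep conditions.
4. Probe a duplicate with secondary antibody alone. IgG heavy chain runs near 50 kDa, and some can remain after perfusion.
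5. Probe another with an APP C-terminal antibody, because 6E10 also recognizes APP and some of its fragments. Take particular care with C99, near 12 kDa, if you also score smaller bands.
6. Test whether Aβ40 or Aβ42 end-specific antibodies recover the 56 kDa material, using a control antibody in parallel.
7. Normalize the band to total protein and to the pooled sample. Compare sleep conditions with the scorer blinded and each mouse counted once.

If the band requires the primary antibody, is confined to transgenics and is recovered by end-specific antibodies, report it as an Aβ-containing species of about 56 kDa. Analyze your tau measurements as the separate outcome you intended.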